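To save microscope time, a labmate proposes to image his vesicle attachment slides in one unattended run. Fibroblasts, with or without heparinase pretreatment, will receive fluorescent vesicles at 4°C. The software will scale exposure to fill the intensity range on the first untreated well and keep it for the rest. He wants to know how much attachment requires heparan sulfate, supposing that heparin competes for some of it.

Keeping one exposure is right, but filling the range with an untreated well assumes that nothing will be brighter. Digested cells can be. When uninfected Hs27 fibroblasts supply both vesicles and target cells, stripping heparan sulfate from either one gives about double the cold attachment, or somewhat more. This happens even though the preparations bind heparin and are partly inhibited by it, so competition is a poor guide to what the enzyme will do.

The outcome varies from lab to lab, which makes his own mock-versus-heparinase comparison the necessary check. He should give the controls a mock digestion, verify heparan sulfate loss with an antibody, and use the same vesicle dose at 4°C throughout his paired repeats. Above all, he should look at both treatments before starting the run and pick a common exposure that saturates neither, with capacity for a several-fold increase as well as a decrease. Otherwise the software may record a large effect as a small one.

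The run can stay unattended once he has replaced the automatic scaling with that exposure.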